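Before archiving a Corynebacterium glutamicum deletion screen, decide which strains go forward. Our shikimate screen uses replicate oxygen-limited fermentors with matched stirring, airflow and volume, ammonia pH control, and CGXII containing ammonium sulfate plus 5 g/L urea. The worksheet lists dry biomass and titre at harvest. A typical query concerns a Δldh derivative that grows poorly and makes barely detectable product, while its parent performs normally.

1. Read the medium record, because urea-free CGXII can make a useful Δldh strain grow poorly under oxygen limitation with ammonia dosing. This screen already includes the standard dose, so that concern does not apply.
2. Compare titre and titre per dry biomass with the parent's at the same harvest time. Together they distinguish having few cells from having unproductive cells.
3. Confirm that replicates agree, to exclude a faulty vessel.
4. Archive a strain that trails on both measures and advance the better producers as usual. No urea rescue run is needed.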